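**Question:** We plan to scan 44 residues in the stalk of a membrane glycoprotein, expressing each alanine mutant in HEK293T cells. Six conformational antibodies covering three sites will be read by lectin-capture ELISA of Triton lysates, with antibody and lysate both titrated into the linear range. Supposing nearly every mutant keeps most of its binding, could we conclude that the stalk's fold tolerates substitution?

**Best answer:** Most people would ask whether saturation is hiding losses, but your titrations address that.

I'd look instead at the gap between what you measure, an extracted and enriched preparation, and what you want to describe, a protein in a membrane. Preparing a sample can change what a probe sees, or which molecules reach it, so a pass may hold only for that preparation.

Your antibodies will meet only what dissolves in Triton and sticks to lectin. Whether either step is responsible is unproven, but this format can flag far fewer misfolded mutants than cell staining does. The evidence is narrow, and many regions agree well, yet you could be calling a fragile stalk tolerant.

Retained binding in a lysate ELISA cannot establish fold tolerance. You could write only that the mutants "retained antibody binding after solubilization and lectin capture." To go further, repeat the panel by flow cytometry on fixed, permeabilized cells, including the mutants that passed. Set aside those expressing below about 40% of wild type, and in both formats flag any for which all six antibodies fall below 50%. Reserve "tolerant" for positions that retain binding in both.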